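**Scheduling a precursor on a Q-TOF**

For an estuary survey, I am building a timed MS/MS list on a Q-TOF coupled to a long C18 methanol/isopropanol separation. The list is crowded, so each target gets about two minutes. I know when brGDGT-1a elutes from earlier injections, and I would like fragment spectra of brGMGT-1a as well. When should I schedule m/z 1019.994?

**Best answer**

Schedule it from half a minute before brGDGT-1a to a minute and a half after. The likely signal is a doublet, lagging by approximately 0.4 and 0.7 minutes. Bridged isoprenoids elute minutes ahead of their partners, but scheduling by that analogy could leave you with no target spectra.

This timing is known from one method only, so first run a characterised extract unscheduled. Fragment both maxima and check that whole-chain loss is suppressed, which distinguishes the target from brGDGT-1b of identical mass.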